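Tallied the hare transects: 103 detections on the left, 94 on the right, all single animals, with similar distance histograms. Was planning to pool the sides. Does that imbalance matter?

No, go ahead and pool them. With 197 detections, you'd expect about 98 or 99 on each side, give or take seven, so 103 against 94 is well within chance (p is about 0.57 on a binomial test). The similar histograms also support using one detection function.

Use the absolute perpendicular distances and enter effort as the length travelled, including repeat visits, without doubling it for the two sides. You're comfortably above the usual guideline of 60 to 80 detections for fitting the curve.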